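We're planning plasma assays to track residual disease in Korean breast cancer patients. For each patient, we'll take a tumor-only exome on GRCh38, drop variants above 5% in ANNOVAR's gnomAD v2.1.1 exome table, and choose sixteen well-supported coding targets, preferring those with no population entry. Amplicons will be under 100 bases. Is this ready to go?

You're treating the lack of a record as evidence of rarity. Records also go missing for technical reasons, and selecting for blanks concentrates those failures.

That release omits some very common alleles on GRCh38, probably partly through liftover and calling differences. An inherited target will be shed by healthy cells too, so a cured patient could keep testing positive.

Change the annotation before ordering primers. Even at 5%, v4.0 exomes can remove about a quarter more variants. Normalize your calls, use current East Asian frequencies, and reject anything above the cutoff in gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. Treat a remaining blank as unknown, and recheck targets that recur across patients in another local resource. Private inherited variants will escape every database, so test the chosen targets in each patient's white-cell DNA before interpreting her plasma.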